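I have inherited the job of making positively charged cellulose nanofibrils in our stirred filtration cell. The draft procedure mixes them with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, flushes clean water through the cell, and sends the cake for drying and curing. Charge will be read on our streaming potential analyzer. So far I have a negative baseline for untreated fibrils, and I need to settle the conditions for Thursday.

The order of operations is what concerns me. Flushing the cell is a wash, just as centrifuging and resuspending would be, and it comes before any heat. Silanols condense slowly at pH 4, so nearly all my reagent could leave in the filtrate. Acid might serve if I dried and cured first, but this design rinses first.

I will therefore stir the silane in its aqueous mixture at pH 8 for two hours, then add the fibrils in methanol to reach roughly 2:1 water/methanol. After rechecking the pH, I will stir for 24 hours at room temperature with the outlet closed. Only then will I flush, freeze-dry and cure, starting with an hour at 110 °C.

I cannot assume our fibrils will behave like every other grade, so I will rinse some product with ethanol and look for a positive zeta potential on the analyzer. That would show retention without proving covalent bonding. I will also book the electron microscope, since pH 8 produces some aggregates and the filter will keep them.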